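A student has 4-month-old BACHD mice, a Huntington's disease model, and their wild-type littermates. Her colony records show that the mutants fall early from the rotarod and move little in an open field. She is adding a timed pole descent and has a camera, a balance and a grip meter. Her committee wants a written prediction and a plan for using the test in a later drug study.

**1. What should she predict?**

She should base the direction on this model, age and task, and so predict faster descent. Extrapolating from the rotarod fails because BACHD mice can finish pole and beam tests sooner from 2 to 12 months despite their impairment, as can young N171-82Q mice. Sliding, poor braking and urgency to leave a height are possible but untested explanations. The pattern comes from one laboratory and results elsewhere are mixed, so she should pilot her pole and use two-sided tests.

**2. How can she tell whether a quick descent is a skilled one?**

She should place mice head-up on a rough rod, 15 mm wide and 80 cm long, train them one day and test them the next, with five trials at least 30 minutes apart. From video, she should score starting latency, turning time and total time, and count slides and falls. Averaging the four shortest trials can favor slides, so she should also analyze controlled descents alone and report exclusions by genotype.

Next, she should repeat the comparison using only mutants within two standard deviations of mean wild-type weight. Finally, she should compare times with rotarod performance, beam slips, climbing frequency and grip strength divided by body weight. Shorter times with more errors do not show better coordination.

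**3. What would count as a drug benefit?**

Benefit means movement toward wild-type values, which could be slower descent. A clearer measure, such as beam slips, should be the primary endpoint. For 80% power at a two-sided alpha of 0.05, she needs about n = 16σ²/(fΔ)² mice per group, where σ is the pilot standard deviation, Δ the genotype gap and f the fraction rescued. She should estimate these for each sex, because pooling can inflate variance.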